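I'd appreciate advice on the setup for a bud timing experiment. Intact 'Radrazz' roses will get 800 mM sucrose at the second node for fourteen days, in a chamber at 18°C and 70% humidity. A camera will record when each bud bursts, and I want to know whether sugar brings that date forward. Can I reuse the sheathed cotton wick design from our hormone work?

Feed this solution through a leaf's central stalk, the rachis. Sugar at 300 mM or more crystallizes along even sheathed wicks in your cultivar and conditions.

The reason is known: water evaporates, concentrating the solution until crystals form. What remains unsettled is whether tighter seals or different humidity would prevent it, and how much delivery falls, if it falls at all. Finding crystals on a wick would not tell you the dose received. None of this changes the plan, since better sealing is an unproven fix and rachis feeding is workable, though not demonstrably more efficient.

Mount a 1.5 mL reservoir at node two, strip the leaf to its two basal leaflets, and immerse the cut tip without delay. Keep it submerged, trimming another 0.5 cm after seven days. Give controls 300 mM mannitol by rachis, noting the osmotic mismatch.

Replace about 3% of the sucrose with ¹³C-sucrose. On days four and eight, compare stem enrichment with that of plants fed water by rachis. Trust an unchanged burst date only after that confirms delivery.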